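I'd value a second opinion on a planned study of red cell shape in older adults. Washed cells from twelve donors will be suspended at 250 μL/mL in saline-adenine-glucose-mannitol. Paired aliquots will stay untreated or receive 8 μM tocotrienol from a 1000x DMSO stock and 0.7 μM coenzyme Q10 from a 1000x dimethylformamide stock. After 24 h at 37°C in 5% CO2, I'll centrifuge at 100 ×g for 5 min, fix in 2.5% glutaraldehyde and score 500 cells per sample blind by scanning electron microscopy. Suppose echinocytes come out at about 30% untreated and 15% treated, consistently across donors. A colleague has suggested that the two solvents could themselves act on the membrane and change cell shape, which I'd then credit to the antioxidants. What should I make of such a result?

The convention that 0.1% solvent is harmless comes largely from cultured cells, which can remodel their membranes. Red cells have much less capacity to do so, and their shape responds to small differences in area between the two membrane leaflets, so the colleague's question is fair. Here each solvent is at 0.1%, roughly 14 mM DMSO and 13 mM dimethylformamide. Both are small, water-miscible molecules that cross the membrane quickly and partition into it weakly. They leave no lasting osmotic gradient and have little tendency to accumulate in one leaflet. Appreciable shape effects would be expected at percent levels, so halving echinocytosis at these concentrations is unlikely.

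The medium also carries an assumption. Saline-adenine-glucose-mannitol was developed for refrigerated storage and has essentially no buffer. At 37 °C, carbon dioxide and lactate will acidify it, although haemoglobin at 25% haematocrit provides substantial buffering and glucose is plentiful. These conditions will influence the baseline shape, but both aliquots share them, as they share centrifugation and fixation. They make this a model of incubation stress without explaining the paired difference.

Finally, tocotrienol does concentrate in membranes. Complete uptake would give roughly 0.4% of membrane lipid molecules, so a direct physical contribution is conceivable. As an uncharged molecule able to redistribute between leaflets, it is not an obvious strong shape-changing agent, and any such action would still be an effect of the treatment.

A consistent fall from 30% to 15% is therefore best read as a real effect of the tocotrienol and coenzyme Q10 combination in limiting echinocyte formation during incubation. An aliquot containing both solvents at 0.1% is a cheap way to settle the objection, and should come out near 30%. Confirm that the missing echinocytes are replaced by discocytes rather than stomatocytes. Attributing the benefit specifically to antioxidant action would need an oxidation measurement, and the result would not establish a benefit from supplementation in older adults.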